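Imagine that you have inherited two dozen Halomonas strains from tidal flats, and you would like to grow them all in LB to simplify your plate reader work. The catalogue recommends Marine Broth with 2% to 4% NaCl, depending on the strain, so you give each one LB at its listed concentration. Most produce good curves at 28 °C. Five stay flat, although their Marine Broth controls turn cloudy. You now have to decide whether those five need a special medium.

A Halomonas strain's salt requirement changes with the base medium, and it is often higher in LB. Those flat curves therefore do not establish a missing nutrient. Before reaching for magnesium, make LB with 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre. Expect that alone to rescue roughly three quarters of low-salt failures. Make 8% your default and 2% your fallback. We don't know the mechanism, so test every strain, allow 14 days from frozen stock, and confirm growth by subculturing in the same medium.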